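A ribosomal RNA gel is intended to reveal stray cutting by Cas13d enzymes. Yet an enzyme can disrupt many genes and leave the gel looking clean, possibly because it favours other RNAs over the ribosomal kind.

A yeast rescue plate is intended to reveal phosphate transport. Yet a weak transporter may yield no growth, probably because it cannot supply all the cell's needs alone. Both tests overlook activity that lacks one particular outcome.

**Exercise.**

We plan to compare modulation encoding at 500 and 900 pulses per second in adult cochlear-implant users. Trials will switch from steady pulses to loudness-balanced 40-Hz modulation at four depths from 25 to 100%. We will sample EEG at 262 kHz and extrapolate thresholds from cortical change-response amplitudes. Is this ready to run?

**Solution.** The plan also stakes everything on one outcome, so its negatives may conceal activity. The change response, like fragments or growth, is dispensable: for unknown reasons, it is usually absent below full depth despite encoding. Inflated or indeterminate thresholds could mask a difference between rates.

Before running, make the 40-Hz steady-state response in the same trials' modulated segments the primary measure. Remove implant artifact, which shares that frequency, by interpolating across pulses in the opposite mastoid channel. For each person and pulse rate, require phase lags at 34, 37, 40 and 43 Hz to indicate a 30–50 ms delay. Then compare the shallowest significant depths, treating them as upper bounds.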